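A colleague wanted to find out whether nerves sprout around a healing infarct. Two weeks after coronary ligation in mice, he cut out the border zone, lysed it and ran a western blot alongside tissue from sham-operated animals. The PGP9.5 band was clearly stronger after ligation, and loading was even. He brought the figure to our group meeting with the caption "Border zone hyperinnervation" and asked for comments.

The lysed border zone was full of surviving cardiomyocytes. These cells make PGP9.5 (UCHL1) themselves and drive its rise after infarction, so the band can strengthen while nerves disappear. Even the sham lanes cannot report innervation, since limited mouse evidence attributes around three quarters of the baseline protein to muscle. He should change the caption to "Total myocardial UCHL1" and look at matched sections co-stained for troponin T to see where the signal lies. To test for sprouting, he should measure fiber area outside myocytes per unit of myocardial area and confirm it with tyrosine hydroxylase.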